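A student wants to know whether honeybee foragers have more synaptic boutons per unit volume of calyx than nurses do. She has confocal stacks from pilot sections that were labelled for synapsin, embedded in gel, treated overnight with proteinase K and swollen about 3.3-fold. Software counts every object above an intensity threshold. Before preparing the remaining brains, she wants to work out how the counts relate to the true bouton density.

Each counted object begins as antibody-bound dye at concentration C. Processing retains a fraction f, and linear expansion E leaves fC/E³, here fC/36. Faint boutons therefore drop below threshold, understating density.

Fresh label bound after digestion, at concentration A, raises this to (fC + A)/E³. Assuming A must be zero is the mistake, since epitopes or primary fragments can survive.

She should therefore wash digested gels from both groups in PBS, repeat the original primary incubation, wash, repeat the secondary, wash and expand. A can be substantial but is not well quantified, so she should check against once-stained and no-primary gels.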